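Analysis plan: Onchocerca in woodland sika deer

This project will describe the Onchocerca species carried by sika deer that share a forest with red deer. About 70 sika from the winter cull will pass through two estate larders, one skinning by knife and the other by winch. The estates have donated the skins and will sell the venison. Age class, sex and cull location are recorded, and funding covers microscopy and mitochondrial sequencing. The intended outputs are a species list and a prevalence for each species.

The sampling unit will be a skin together with its carcass. In red deer, O. jakutensis nodules adhere to the removed skin, whereas those of O. flexuosa mostly stay in the fascia over the back muscles. Donated skins alone could therefore omit a species and hide mixed infections. Evidence for this separation is limited even in red deer, so we will check whether it applies to sika.

1. Access will be agreed for the interval between skinning and trimming. Animals will be enrolled in order of arrival, whatever their appearance, and both parts will carry one number.
2. Each inner skin will be searched, particularly at the lower back and thighs. Carcass fascia will be searched from the shoulder blades to the sacrum, followed by the thighs.
3. Surface and body region will be logged for every nodule. A missing or already trimmed surface will be coded as unexamined.
4. To cover species that form no nodules, skin pieces of roughly 8 by 10 cm will be cut from the carpal joints and sternum, shaved and digested with subtilisin. This is more reliable than methylene blue staining.
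5. Worms from every source will be identified by morphology and cox1, never by site alone. Unmatched reads will receive further morphological review, since species such as O. garmsi may lack references.
6. Species will be tabulated against surface for each larder, because knife and winch may divide the tissues differently.
7. Prevalence will be the number of positive animals divided by the number examined in the appropriate tissue. For nodule formers in this host, that means both surfaces.
8. For a species undetected in n animals, the upper 95% limit is approximately 3/(n × s), where s is the chance of detecting an infected animal. Any assumed s will be stated. Skin-only records will receive no O. flexuosa limit, because s could be near zero.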